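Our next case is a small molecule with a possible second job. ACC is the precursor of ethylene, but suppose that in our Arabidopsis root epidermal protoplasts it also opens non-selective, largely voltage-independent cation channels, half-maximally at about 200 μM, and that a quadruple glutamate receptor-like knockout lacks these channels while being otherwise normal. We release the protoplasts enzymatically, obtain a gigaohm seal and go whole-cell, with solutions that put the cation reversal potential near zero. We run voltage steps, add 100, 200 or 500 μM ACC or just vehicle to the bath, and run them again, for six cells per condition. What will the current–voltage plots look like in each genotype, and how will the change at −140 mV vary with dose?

Let's follow the ACC from the pipettor to the current trace. In the bath it is mostly a neutral zwitterion, so 500 μM adds little conductivity or osmotic pressure, and ordinary buffering should hold the pH. Some enters the cell and might become ethylene, but one protoplast cannot appreciably drain the bath, particularly while its cytoplasm is being dialysed. The dose at the membrane should therefore be close to what we added.

Now we follow the charge. It can cross through channels or slip around the seal, and both routes give a roughly straight line reversing near zero, so shape alone cannot separate them. A 1 GΩ seal passes 140 pA at −140 mV, and a 10 GΩ seal passes 14 pA. That could be much of our baseline, but a stable leak disappears when we subtract each cell's first recording from its second. To fool us, the seal would have to deteriorate with ACC dose, only in wild type, and never with vehicle. That is unlikely when the knockout is otherwise normal. We should use that before-and-after subtraction, because P/N leak subtraction would also remove our voltage-independent channel current.

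So we expect shallow, roughly linear baseline plots in both genotypes. In wild type, ACC makes the line steeper, pivoting around 0 mV, with more inward current at negative voltages and more outward current at positive ones. Vehicle changes little, and the knockout's before and after plots nearly overlap at every dose.

At −140 mV, the wild-type change becomes increasingly negative and begins to saturate. If we assume simple binding, the fraction of maximum is dose divided by dose plus 200 μM, giving roughly 33%, 50% and 71% at 100, 200 and 500 μM. Cooperativity would steepen that relationship. The absolute size depends on channel density, so we plot the change in pA/pF, with the knockout staying near zero throughout.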